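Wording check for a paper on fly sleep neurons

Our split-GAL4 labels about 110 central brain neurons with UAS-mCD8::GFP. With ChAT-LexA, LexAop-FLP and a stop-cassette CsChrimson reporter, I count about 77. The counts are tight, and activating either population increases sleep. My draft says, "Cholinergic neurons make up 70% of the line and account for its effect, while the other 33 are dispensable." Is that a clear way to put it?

Best answer: It is clear, but it assumes that the 77 are among the 110, which you have not shown. A flip-out intersection has a different genotype and reporter, and can label neurons outside the counted parent. Every such neuron raises your percentage and lowers your remainder. Tight counts offer no protection.

The discrepancy can be large, with transmitter intersections together approaching double the parent count. Little is known about its frequency or cause, so you cannot borrow a correction. I would do the following.

First, count the parent alongside the cholinergic, GABAergic and glutamatergic intersections, matching age, staining and imaging.

Second, total the intersections. If they exceed the parent beyond counting error, they overlap, include outside cells or both. Even a total of 110 would not prove your assumption, because omissions can balance additions.

Third, stain all three for GABA. This gives the purity of the GABAergic intersection and tests whether the others overlap with it. Mutually exclusive classes that still outnumber the parent point to outside labelling. Multiplying by purity will not tell you which cells belong to the parent.

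Fourth, compare cell body positions, projections and reporter brightness between genotypes. Check for leak in flies without FLP and flies missing one hemidriver.

Fifth, and most importantly, measure composition in your original GFP flies. ChAT and VGlut antibodies mark cell bodies poorly, so use in situ hybridisation for those classes and antibody staining for GABA. In each brain, divide marker-positive GFP cells by all GFP cells. The GFP cells lacking the marker give a valid remainder.

Until then, drop both "70%" and "the other 33". Give each count with its genotype, spread and sample size. For the behaviour, write, "Activating the split-GAL4/ChAT-LexA intersection increased sleep, although neurons outside the parent pattern may contribute."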